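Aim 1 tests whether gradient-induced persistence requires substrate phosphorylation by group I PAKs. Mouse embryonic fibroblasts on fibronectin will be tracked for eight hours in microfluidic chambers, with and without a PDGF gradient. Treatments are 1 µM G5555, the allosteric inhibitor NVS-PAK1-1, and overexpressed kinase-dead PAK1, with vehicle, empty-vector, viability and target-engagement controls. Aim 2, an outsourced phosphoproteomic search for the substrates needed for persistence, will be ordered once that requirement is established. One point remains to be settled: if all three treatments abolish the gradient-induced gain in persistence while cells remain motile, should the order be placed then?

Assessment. Agreement among three treatments is persuasive only if they share no other route to the phenotype. Off-target kinase inhibition is an unlikely common route, because the two compounds bind differently and the third treatment is genetic. General sickness is addressed by viability controls and retained motility. The preference of NVS-PAK1-1 for PAK1 over PAK2 could explain a failure to act in fibroblasts, but would not undermine a positive result.

One shared effect remains. Group I PAKs phosphorylate themselves, and autophosphorylation loosens their binding to PIX and Nck, helping them leave adhesions. Both inhibitors can therefore leave inactive PAK lodged in those complexes. Overexpressed kinase-dead PAK1 can occupy the same partners and also sequester Rac and Cdc42. All three might thus disturb polarity through a stalled scaffold, even if no downstream substrate needs phosphorylating. Cells could remain motile, and target engagement would look equally convincing under either explanation.

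That distinction governs the value of Aim 2. PAK inhibition will almost certainly change many phosphosites, so the search would return plausible candidates whether or not any mediates persistence. Depletion alone would not settle the matter either, since it removes scaffold and catalytic functions together. The informative comparison needs a PAK that can disengage from its partners without being catalytically active.

The order should therefore wait for one rescue experiment. Cells depleted of PAK1 and PAK2 will receive, at near-endogenous levels, empty vector, wild-type PAK1, or active and kinase-dead versions carrying phosphomimetic substitutions at the N-terminal autophosphorylation sites. Because such substitutions are imperfect, imaging must confirm that the kinase-dead version no longer accumulates at adhesions. If the active version restores persistence and its inactive counterpart does not, substrate phosphorylation is well supported and the order proceeds. Persistence without kinase activity would remove its rationale, while failure of both mutants would leave the requirement unproven. Trapping is a credible risk rather than the likeliest outcome, but it is quite clear that the original three treatments cannot exclude it.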